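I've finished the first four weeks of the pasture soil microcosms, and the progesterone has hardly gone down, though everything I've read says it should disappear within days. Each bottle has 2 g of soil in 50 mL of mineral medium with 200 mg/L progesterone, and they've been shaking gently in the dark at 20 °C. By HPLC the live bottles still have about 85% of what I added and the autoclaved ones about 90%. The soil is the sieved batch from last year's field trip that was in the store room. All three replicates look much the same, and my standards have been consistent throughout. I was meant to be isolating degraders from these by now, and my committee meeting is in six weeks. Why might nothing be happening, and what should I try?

I suspect the stored soil, since months of drying depletes active microbes. Your dose is also roughly twenty times progesterone's solubility, while reports of rapid loss mostly involve trace concentrations.

Restart this week with 5 g of fresh, moist pasture soil per 50 mL, at 20 and 200 mg/L. Use loosely capped 250 mL flasks at 25 °C and 150 rpm, evaporating any solvent first, since it can exhaust oxygen.

Include old soil at 20 mg/L and autoclaved controls, extracting whole flasks on days 0, 3 and 7. If only fresh soil works, blame storage. If both work, blame dose or aeration.

Transfer active cultures 1:10 weekly, plating on progesterone mineral agar from week two. Plate fresh soil now as backup. Candidate isolates within six weeks are realistic.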